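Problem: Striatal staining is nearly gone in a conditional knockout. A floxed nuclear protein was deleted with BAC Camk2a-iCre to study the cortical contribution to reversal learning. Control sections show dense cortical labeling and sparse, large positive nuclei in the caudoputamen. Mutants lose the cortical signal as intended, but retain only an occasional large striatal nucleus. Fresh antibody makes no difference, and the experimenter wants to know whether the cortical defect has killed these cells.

Likely cause: The gene was deleted directly in cholinergic interneurons. This driver recombines in about 80% of them, which is easily missed because they make up under 2% of striatal neurons. Expect 80–90% fewer positive nuclei for an efficiently deleted gene concentrated in these cells, even if all survive.

Check: Co-stain controls for choline acetyltransferase (ChAT) to find f, the cholinergic share of protein-positive cells. Cross your driver to a Cre reporter to find r, the labeled share of ChAT cells. Compare the mutant-to-control density of positive nuclei with 1 − f × r, which assumes that old protein has cleared and other expressing cells are spared. Measure r yourself, since the evidence is limited and comes from young rostral dorsal striatum.

Then count ChAT cells independently. Normal density indicates living neurons that lack the protein. Lower density suggests death or reduced ChAT expression.

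Consequence: A learning deficit could originate in either region. Separate them with cortical viral Cre or ChAT-Cre. The latter also targets basal forebrain, so expression there calls for striatum-restricted deletion or local rescue.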